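A leakage assay is used to find doses that cultured cells tolerate, by detecting an enzyme that escapes through damaged membranes. An alcohol-based plant extract can pass at a high dose and fail at lower ones, possibly because its harmful constituents precipitate when concentrated. With poorly soluble material, the largest dose need not give the largest response.

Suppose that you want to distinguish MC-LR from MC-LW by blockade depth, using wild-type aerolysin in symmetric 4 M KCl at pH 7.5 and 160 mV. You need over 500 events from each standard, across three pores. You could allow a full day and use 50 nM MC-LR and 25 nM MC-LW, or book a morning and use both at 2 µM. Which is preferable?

The shorter booking counts on more hydrophobic material giving more signal, yet such responses can turn downward and conceal a working range below.

| Cell assay | Nanopore |
|---|---|
| Concentrated extract | 2 µM microcystin |
| Little leakage | Few readable events |
| "The extract is harmless" | "The pore can't identify these" |

Only the pattern matches, so checking for precipitate won't protect you. Aerolysin captures microcystins readily and holds them a long while. Too much changes the blockades into two-level events that often fail to clear, perhaps through sticking or double occupancy.

Take the full day, with 50 nM MC-LR and at most 25 nM MC-LW, a limit that also applies to MC-LY. Keep 160 mV, since hydrophobic congeners linger at lower voltage. Clean events are usable even below one per second. If they are few because the current steps down and stays down, dilute and confirm the voltage.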